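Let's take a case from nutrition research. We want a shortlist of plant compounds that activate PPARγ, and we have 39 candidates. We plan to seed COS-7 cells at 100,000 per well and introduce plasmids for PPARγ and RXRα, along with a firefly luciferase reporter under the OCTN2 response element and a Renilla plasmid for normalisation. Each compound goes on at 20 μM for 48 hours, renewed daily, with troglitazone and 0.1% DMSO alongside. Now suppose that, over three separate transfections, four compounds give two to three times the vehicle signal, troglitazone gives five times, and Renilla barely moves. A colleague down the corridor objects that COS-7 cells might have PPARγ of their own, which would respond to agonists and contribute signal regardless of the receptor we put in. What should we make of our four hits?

I'll follow the signal from compound to light. A plant compound at 20 μM may bind serum, oxidise or be metabolised, although daily renewal limits depletion. Those losses would mostly hide activity, so they weaken the 35 negatives more than the four positives.

What enters the cell then meets the receptor. Could the cells' own PPARγ contribute? It could, but COS-7 cells have little compared with what an expression plasmid supplies. Even if it carried much of the response, I would still be detecting PPARγ activation, which is what I set out to find. Any basal contribution is also present in the vehicle wells.

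The receptor works with RXRα, so an RXR ligand could drive the same element. That is possible for an individual hit, and it matters when I come to claim direct binding to PPARγ.

Finally, transcription becomes luciferase, which either turns over or survives to be measured. Some polyphenols stabilise firefly luciferase and can raise its signal twofold without affecting Renilla. I would check for that, but nothing here suggests it explains all four. Steady Renilla does argue against toxicity or a shrinking denominator.

I would keep all four as a sound shortlist of candidate PPARγ activators, giving roughly a quarter to a half of troglitazone's increase over vehicle at this dose. The colleague's objection doesn't change that. I would take them into dose-response tests, with a GAL4-PPARγ assay and a firefly reporter lacking the response element to confirm specificity.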